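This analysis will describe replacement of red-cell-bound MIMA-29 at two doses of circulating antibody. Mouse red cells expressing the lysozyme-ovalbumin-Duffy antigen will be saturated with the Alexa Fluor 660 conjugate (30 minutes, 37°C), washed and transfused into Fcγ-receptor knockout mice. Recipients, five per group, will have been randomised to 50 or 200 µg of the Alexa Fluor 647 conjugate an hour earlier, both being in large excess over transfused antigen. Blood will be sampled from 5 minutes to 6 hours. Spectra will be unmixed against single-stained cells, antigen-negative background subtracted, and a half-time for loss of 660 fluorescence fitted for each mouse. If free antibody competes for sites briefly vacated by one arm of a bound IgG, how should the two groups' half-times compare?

The first thing to check is whether both doses already saturate the competition. In roughly 1 to 1.5 mL of plasma, 50 and 200 µg of IgG give about 0.25 and 1 µM, falling somewhat with distribution but keeping their ratio. Excess over antigen means that free antibody will not run out. It does not mean that it captures every briefly vacated site. With a typical association constant of roughly 10^5 to 10^6 per molar per second, capture occurs at around 0.03 to 1 per second. The tethered arm, at an effective concentration of perhaps tens of micromolar or more, should usually rebind first. Capture should therefore remain roughly proportional to dose.

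The dyes could alter affinity differently, but both groups have the same prebound conjugate and the same competitor. That would shift the absolute half-times, and would erase the dose effect only if the competitor barely bound, which its accumulation on the cells will reveal.

Some 660 signal may also disappear through ordinary dissociation or antigen loss. This adds a background rate that compresses the difference, but would hide it only if it dominated replacement. Matching gain of 647 would argue against substantial antigen loss.

You should expect a shorter half-time at 200 µg, approaching one quarter of that at 50 µg if competition dominates, and a smaller difference if dose-independent loss contributes. Simple dissociation followed by refilling of empty sites would instead give about equal half-times, since both doses are in large excess.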